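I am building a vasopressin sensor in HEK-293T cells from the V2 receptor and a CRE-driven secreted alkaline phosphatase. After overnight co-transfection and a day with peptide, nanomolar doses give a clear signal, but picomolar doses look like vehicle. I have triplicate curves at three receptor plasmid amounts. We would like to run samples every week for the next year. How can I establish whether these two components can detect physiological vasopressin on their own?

Integrate the V2 receptor stably and measure EC50 in the selected pool before adding anything to the circuit. Transient co-transfection can conceal more than two orders of magnitude of sensitivity. Your three DNA amounts do not exclude this, because each retains the cell-to-cell differences in copy number thought to be responsible.

Start by placing constitutively expressed V2 in a Sleeping Beauty vector with blasticidin resistance and, preferably, the reporter in one with puromycin resistance. Give 600,000 cells 500 ng of receptor plasmid, 2,000 ng of reporter plasmid and 250 ng of transposase plasmid with 12 µg polyethyleneimine for 16 hours. Select for roughly ten days, beginning at 5 µg/mL blasticidin and, if applicable, 2.5 µg/mL puromycin. An untransfected well must die.

Next, plate the pool beside freshly co-transfected and receptor-free cells, supplying reporter by transfection wherever it is not integrated. Keep reporter, medium and timing the same. Treat triplicates for about 24 hours with vehicle or vasopressin spanning 1 pM to 10 µM.

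Estimate EC50 from Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), where c is the dose and h the Hill slope. Make sure both plateaus appear, and compare log EC50 between formats over independent runs. Large shifts rest on limited evidence, so yours may differ.

Then examine the physiological doses directly. They must give graded responses above the vehicle mean plus three standard deviations. Even with an EC50 of 100 pM and h = 1, 5 pM would produce only about 5% of the response range.

For a year of use, sort single cells and screen a few dozen clones. Consider amplification only if these remain inadequate. Finally, confirm that a V2 antagonist blocks the signal and that performance holds in your sample matrix and over successive passages.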